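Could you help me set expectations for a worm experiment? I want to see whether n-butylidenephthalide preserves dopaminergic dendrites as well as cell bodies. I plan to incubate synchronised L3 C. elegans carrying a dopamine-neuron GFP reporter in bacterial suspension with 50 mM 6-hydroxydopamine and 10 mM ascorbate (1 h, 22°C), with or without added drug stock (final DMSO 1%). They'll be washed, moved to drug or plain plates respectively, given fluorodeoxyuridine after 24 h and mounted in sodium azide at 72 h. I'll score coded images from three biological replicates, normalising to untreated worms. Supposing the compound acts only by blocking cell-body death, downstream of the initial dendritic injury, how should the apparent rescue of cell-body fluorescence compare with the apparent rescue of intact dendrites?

Your two readouts report different stages of injury. Cell-body GFP shows that a neuron is still present and holding reporter, whereas an intact dendrite must have escaped or repaired the damage. A compound acting only on the later death step should leave fluorescent cell bodies attached to blebbed, broken or missing dendrites.

That comparison assumes both toxin groups receive the same initial insult. If DMSO arrives only with the drug stock, it could alter toxin entry or scavenge radicals, and normalising to untreated worms would not cancel this, because they never see toxin. To erase the expected gap, though, 1% DMSO would have to prevent enough injury to account for most of the rescue. That seems unlikely for a generally tolerated solvent level against 50 mM 6-hydroxydopamine. Matching DMSO in the toxin-only suspension and plates takes care of it.

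The two measures also have different scales. Fluorescence is graded, while a single break can disqualify a dendrite, so dividing each by its untreated value does not make them equivalent. This can shift the size of the gap, but it will not make broken dendrites look rescued. I would express each as the fraction of toxin-induced loss recovered, (drug plus toxin minus toxin alone) divided by (untreated minus toxin alone), and score continuity at an exposure that reveals dim processes.

Under your supposition, expect clearly greater rescue of cell-body fluorescence, with intact dendrites staying near the toxin-only level. A small dendritic benefit is possible if surviving cells retain or repair processes that would have vanished with them, and fluorescence may fall short of untreated levels because survivors are still injured. Score the cell body and dendrite together for each CEP neuron, since the clearest signature will be more surviving cell bodies with damaged dendrites in the drug group.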